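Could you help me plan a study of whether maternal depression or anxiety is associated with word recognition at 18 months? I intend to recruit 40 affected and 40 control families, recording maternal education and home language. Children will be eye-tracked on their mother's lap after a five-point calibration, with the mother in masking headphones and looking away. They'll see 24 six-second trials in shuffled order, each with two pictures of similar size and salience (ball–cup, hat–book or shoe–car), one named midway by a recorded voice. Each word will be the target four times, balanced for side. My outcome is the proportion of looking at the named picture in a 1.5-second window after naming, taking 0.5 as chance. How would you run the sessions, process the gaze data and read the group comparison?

I picture myself as the toddler: settled on a familiar lap, I watch the calibration, inspect two pictures, hear "ball", and need roughly a third of a second to begin responding. Could I simply prefer the ball? Yes, but it is the distractor as often as the target, so my preference cancels, even if my whole group shares it. It would bias the score only if my surviving trials were lopsided, which averaging by word largely fixes.

Will I still be attending at the end? The trials total under two and a half minutes, so probably, and shuffling spreads any boredom across words.

I would therefore run the design as planned, with central attention-getters, breaks as needed and a check that the tracker has the child's eyes. I would score 300–1,800 ms after noun onset as target looking divided by looking at either picture, requiring perhaps 50% valid gaze in that window and usable trials for both words of a pair. After averaging by word, pair and child, I would test each group against 0.5 and compare groups, adjusting for education and home language and reporting trial loss. Scores above 0.5 indicate recognition, and a lower affected-group score indicates an association with weaker or slower recognition, without establishing cause. Forty per group gives good power for roughly 0.6–0.7 standard deviations.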